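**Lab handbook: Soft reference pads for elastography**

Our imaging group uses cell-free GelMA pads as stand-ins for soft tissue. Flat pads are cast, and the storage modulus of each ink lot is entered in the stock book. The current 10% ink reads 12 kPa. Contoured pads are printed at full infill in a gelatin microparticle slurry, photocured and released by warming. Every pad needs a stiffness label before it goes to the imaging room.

1. Never copy the stock book value onto a printed pad. It can be over tenfold too high, probably because trapped slurry melts out and leaves pores even at full infill. Ordinary dilution and porosity allowances cover only about threefold.
2. Pencil in the cast value divided by 15–20, currently 0.6–0.8 kPa. Mark it "order of magnitude, possibly softer", because this factor is not established across formulations.
3. Prepare three separate print batches and log the pressure, because prints vary more than castings.
4. Measure released prints beside castings of that ink, using 8 mm discs at 37 °C, 1% strain and 0.1 rad/s. Face the parallel plates with sandpaper to prevent slip.
5. Soak spares in their working medium for a day at 37 °C, then divide wet mass by freeze-dried mass. About twice the cast swelling supports a large loss, although it cannot give you the modulus.
6. Write the measured G′ on the final label. Repeat after any change of supplier, lot or slurry, since the ratio may shift.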